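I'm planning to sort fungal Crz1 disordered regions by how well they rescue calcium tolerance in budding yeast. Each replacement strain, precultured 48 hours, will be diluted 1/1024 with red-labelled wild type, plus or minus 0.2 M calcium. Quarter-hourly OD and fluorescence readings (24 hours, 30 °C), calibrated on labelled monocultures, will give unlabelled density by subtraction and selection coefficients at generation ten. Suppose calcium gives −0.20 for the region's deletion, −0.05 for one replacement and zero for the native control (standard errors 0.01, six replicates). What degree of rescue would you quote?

I'd start by setting the scale. The deletion, at −0.20, represents no rescue, and the native region, at zero, represents full rescue. Your replacement recovers 0.15 of that 0.20 gap, which is 75%.

What gives me pause is that the unlabelled density comes from a subtraction. If the test strain became very rare, you would be taking a small difference between two large numbers, and a slight calibration error could distort the deletion value that anchors the scale. Does it get that rare? Assuming a roughly equal starting mixture and coefficients expressed as change in log ratio per generation, ten generations at −0.20 leave a ratio of about 0.14, so the deletion is still around 12% of the culture. The replacement is around 38%. An error of two percentage points in the deletion's share would move its coefficient by roughly 0.02 and the rescue estimate by only two or three points. The native control sitting at zero also argues against an appreciable offset from the label or calibration. That is too small to change how you classify this strain.

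Now for the uncertainty. Treating the three standard errors as independent, the replacement contributes about five percentage points, the native control about four and the deletion about one. Combined in quadrature, they give a standard error of roughly six points. The replacement's advantage over the deletion is about ten standard errors of the difference, and its shortfall from the native region is about three and a half, so it is distinguishable from both.

I'd quote about 75% rescue of the deletion's fitness defect in 0.2 M calcium, with a rough 95% interval of 60 to 90%, and put this region in the group giving substantial but incomplete rescue.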